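Lifeact-GFP is meant to show where actin filaments lie in a living cell. In one misshapen yeast mutant, however, it also partly corrects the shape, probably by altering those filaments' dynamics. A helpful supplement may then appear useless. The general difficulty is that controls carrying an active probe have already been changed.

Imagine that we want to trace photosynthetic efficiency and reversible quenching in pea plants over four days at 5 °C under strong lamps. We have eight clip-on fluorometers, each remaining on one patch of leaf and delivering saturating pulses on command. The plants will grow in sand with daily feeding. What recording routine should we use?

Once again, the probe touches the working machinery in every sample, so we would never see an undisturbed baseline. For Lifeact, read the pulse, and for actin, the photosystems under the clip. The likely direction differs, though: our patch could do worse than the surrounding leaf, overstating chilling damage.

We suspect this because, on limited evidence, measuring Arabidopsis more often than hourly in bright cold can substantially inhibit it, few though the added photons are. For peas, try 60 minutes first. Keep daytime darkening near two minutes, since more can be stressful. Compare predawn Fv/Fm with matched plants spared the daytime pulses, and increase the interval if the monitored patches read lower.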